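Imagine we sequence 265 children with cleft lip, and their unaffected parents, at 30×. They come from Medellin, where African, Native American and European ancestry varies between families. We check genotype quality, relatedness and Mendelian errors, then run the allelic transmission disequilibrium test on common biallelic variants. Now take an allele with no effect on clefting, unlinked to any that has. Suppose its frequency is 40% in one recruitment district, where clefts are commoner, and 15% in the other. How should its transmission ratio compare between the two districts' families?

Let's start with what we count. Only heterozygous parents contribute, and for each we ask which of the two alleles reached the affected child. Our allele neither affects clefting nor travels with anything that does, so selecting an affected child tells us nothing about which copy was passed on. Each transmission is a fair coin toss, whatever the parent's ancestry.

We might worry that the allele and clefts are both commoner in one district. That could confound a comparison of cases with unrelated controls. Here, though, the control is the other allele in the same parent, so ancestry and district are matched exactly. Frequency only changes how many coins we toss. With roughly random mating within districts, about 48% of parents are heterozygous at a frequency of 40%, and about 26% at 15%.

Now suppose we got a convincing distortion despite clean checks. Working backwards, we'd look for genotype errors that remain compatible with Mendelian inheritance. If one parent is heterozygous and the other is homozygous for the common allele, miscalling their heterozygous child as a common homozygote erases a transmission without raising a flag. How often would that have to happen? With families split about evenly, we'd have roughly 125 and 70 informative transmissions, giving standard errors of about four and six percentage points. We'd need to miss around a tenth of heterozygous children just to match that noise. At 30×, errors at common variants passing quality checks are typically well below 1%, so this is very unlikely to matter.

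We should therefore expect the same ratio in both districts: 1:1 transmitted to untransmitted, or 50% transmission, apart from sampling noise. The 40% district supplies nearly twice as many informative parents per family, and pooling the districts creates no spurious association.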